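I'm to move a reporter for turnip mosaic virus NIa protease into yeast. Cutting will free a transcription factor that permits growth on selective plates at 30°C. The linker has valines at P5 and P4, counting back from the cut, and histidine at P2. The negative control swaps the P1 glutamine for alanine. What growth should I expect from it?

My baseline depends on one edit abolishing function, and a responsive assay can magnify whatever survives. I'm reminded of start-codon knockouts that still stain with a good antibody, probably because translation begins further on.

A little freed factor might likewise give colonies, which I'd misread as growth unrelated to cleavage. In leaves, at least one such mutant remains cleavable, probably because the cut moves one residue upstream, making the P5 valine P4 and the new alanine P1′. In yeast I can only suspect the same.

Since that shifted register fits, I'll change both P2 and P1 to alanine and rescan. I'll plate both mutants with maximal protease and with none, and blot for tags on both ends. A sound control should show neither extra growth nor fragments.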